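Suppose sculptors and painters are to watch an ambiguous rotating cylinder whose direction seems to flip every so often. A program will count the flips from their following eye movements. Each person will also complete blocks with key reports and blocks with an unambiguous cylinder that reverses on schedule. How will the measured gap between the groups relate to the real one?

Detected counts can correlate strongly with real ones without equalling them. In young adults' moving-dot rivalry, at least one eye-movement detector overcounts slow switchers and undercounts fast ones. Cylinders need their own check.

Write detected rate = a + b × true rate. Subtracting group means leaves b × true gap, provided both groups share a and b.

So plot each group's detected rates against reports and scheduled reversals. If they share one line flatter than identity against each, report a probable underestimate. With unequal or unknown errors, bias could run either way, so confirm the gap independently.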